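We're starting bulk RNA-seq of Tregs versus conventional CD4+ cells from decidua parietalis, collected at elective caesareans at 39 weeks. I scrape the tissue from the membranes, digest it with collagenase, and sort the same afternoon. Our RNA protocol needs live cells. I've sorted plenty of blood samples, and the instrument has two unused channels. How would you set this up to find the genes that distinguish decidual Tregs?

Most people would load their blood template and collect CD25-high CD127-low cells. In decidua, that misses the Tregs that express CD127 and may distort your signature.

Give one spare channel to CD26. From live CD4+ T cells, take CD25-high CD26-low events as Tregs, ignoring CD127. Leave a gap, then take the whole CD25-low/intermediate population as conventional. Keep its PD-1-high cells, which are probably ordinary effectors. Without them, shared activation genes can look like Treg genes. Save your CD25/CD127 template for blood.

The evidence is modest and not every lab sees the same thing, so compare both Treg gates in several donors first. Surface-stain leftover digest, fix it, and stain for FOXP3 and Helios. Count the double-positive cells in each gate. Dividing by everything in that gate gives purity, while dividing by all double-positive CD4+ cells gives recovery. Use both to set boundaries, and restain both sorted fractions. Plan for Treg purity of around 80%, which means some transcripts will come from contaminating cells.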